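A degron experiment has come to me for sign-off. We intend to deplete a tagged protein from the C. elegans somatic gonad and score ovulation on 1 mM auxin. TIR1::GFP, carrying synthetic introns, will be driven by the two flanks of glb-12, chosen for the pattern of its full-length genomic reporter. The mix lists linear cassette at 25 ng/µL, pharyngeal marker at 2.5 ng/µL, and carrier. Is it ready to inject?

The concentrations look ordinary. What stops me is that we chose the driver on the strength of one construct and are using a smaller one. A whole-gene reporter shows what all its sequences do together, without revealing which are necessary. If some are intronic, the flanks can fall silent in the very tissue they were picked for.

For us, that silence would mean no TIR1 in the gonad, and so no depletion. The worms would ovulate normally on auxin, and we'd decide that our protein is dispensable when it had been there throughout.

And glb-12 is just such a gene. Its flanks give somatic gonad expression only in the company of its own introns. They probably contribute enhancers, though that hasn't been established, and the synthetic introns in TIR1 can't stand in for them.

So the cassette can stay, but I'm amending the mix. I'll amplify and purify three genomic fragments, for the first intron, the second and third together, and the fourth. Each goes in at 4 ng/µL, within the working range of 2–6, and I'll cut the carrier by 12 ng/µL. I'll image at least ten animals from several lines alongside the genomic reporter and lines made from the original mix. Only worms showing TIR1::GFP in the somatic gonad will go onto auxin.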